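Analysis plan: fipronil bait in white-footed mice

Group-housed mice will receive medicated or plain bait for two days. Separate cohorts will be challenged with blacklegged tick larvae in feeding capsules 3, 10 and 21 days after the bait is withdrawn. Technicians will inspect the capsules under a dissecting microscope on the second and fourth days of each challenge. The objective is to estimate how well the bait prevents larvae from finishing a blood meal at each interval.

The primary endpoint will be replete larvae recovered per mouse. Declines in attachment will not be reported as efficacy, because they tend to exaggerate protection. Many feeders escape inspection, dead larvae remain attached, and late or newly visible larvae offset those that leave. Counting only engorging larvae does not help, since some shrivel in place.

1. At each interval, ten treated mice and ten concurrent controls will receive 40 larvae apiece.
2. Each mouse will occupy its own wire cage above a water moat. Moats will be searched twice daily from the day of infestation through day 4, and longer while live larvae are feeding. Flat and replete larvae will be tallied separately.
3. Efficacy will equal 100 × (C − T) / C, where C and T are mean replete counts per control and treated mouse.
4. Replete larvae will be held for about eight weeks, and the calculation will be repeated with nymphs per mouse to capture later deaths.
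5. The mouse will be the unit of replication. We will report how many mice yield any replete larvae, because one that ate little bait could account for them all.
6. Plasma fipronil sulfone will be measured in every treated mouse, since group feeding conceals intake. Concentrations will be compared with replete counts to locate the protective level.

Before interpreting results, we will confirm that every control yielded replete larvae and compare the fraction of applied larvae accounted for in each group, as unequal losses can distort efficacy. Microscopy will only support findings of death during attachment. If moat collections fail, we will state that completed feeding was not measured.

Evidence on the size of the attachment bias is thin, so no correction factor will be used. Conclusions will apply to capsule challenges and will not establish field efficacy.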